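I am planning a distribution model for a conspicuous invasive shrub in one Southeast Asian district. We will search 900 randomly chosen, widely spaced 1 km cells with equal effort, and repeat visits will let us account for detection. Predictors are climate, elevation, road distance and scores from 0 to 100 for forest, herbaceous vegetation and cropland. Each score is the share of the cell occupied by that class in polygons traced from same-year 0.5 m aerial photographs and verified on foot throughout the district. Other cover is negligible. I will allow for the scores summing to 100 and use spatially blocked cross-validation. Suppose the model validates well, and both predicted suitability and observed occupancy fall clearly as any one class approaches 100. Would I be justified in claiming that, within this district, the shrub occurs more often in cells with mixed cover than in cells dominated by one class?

Everything here depends on whether a middling score really means mixed cover. If the scores were a classifier's probabilities, intermediate values might just mark uncertain cells. Yours are measured shares of area, traced from fine photographs of the same year and checked on foot. With other cover negligible, a cell far from 100 in every class must contain a real mixture, and it cannot be hiding a large share of water or buildings.

The shrub could be easier to see along open boundaries than inside forest, which would inflate its apparent occurrence in mixed cells. However, it is conspicuous, effort is equal, and repeat visits let you estimate detection in different cover. Poor visibility would also struggle to explain a decline in open cropland and herbaceous cells as well as forest. Random selection removes the usual bias towards roadside records, while wide spacing and blocked validation make it unlikely that one local cluster is carrying the result.

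Because the shares sum to 100, raising one necessarily lowers the others, and a careless response curve can describe impossible cells. You are allowing for that constraint. More persuasively, observed occupancy falls too, so the pattern exists in surveyed cells and does not depend on the model extrapolating towards the extremes. With 900 cells and a clear decline for each class, chance is an unattractive explanation.

Mixed cells may well lie nearer roads, suffer more disturbance or simply offer more chances of containing a suitable patch. Those possibilities would matter if you claimed that mixing causes invasion or that the shrub prefers edges. They would still leave it true that the shrub occurs more often in mixed cells, which is all you propose to say.

So yes, on those results you would be justified, and I would be confident in the claim for this district at the 1 km scale. Carry out the survey as designed and state the finding as you have worded it.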